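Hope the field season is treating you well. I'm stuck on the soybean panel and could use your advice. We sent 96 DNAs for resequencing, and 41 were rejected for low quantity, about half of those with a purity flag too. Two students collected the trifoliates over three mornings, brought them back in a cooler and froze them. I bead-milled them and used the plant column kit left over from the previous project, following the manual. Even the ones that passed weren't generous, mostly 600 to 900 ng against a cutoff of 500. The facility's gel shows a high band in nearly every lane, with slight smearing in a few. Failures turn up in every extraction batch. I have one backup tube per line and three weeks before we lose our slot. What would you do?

I'd leave the backups frozen until you have a better method working on spare soybean leaf. Low yields throughout suggest the old kit or overloaded preps, while the intact bands argue against collection damage.

1. Ask the facility today whether they accept pooled extractions or offer a low-input library. That could rescue the roughly 20 samples that failed only on quantity, and bead cleanup may rescue others.

2. This week, compare the old kit with a fresh one at your usual input and half of it, in triplicate, measuring by Qubit. If the fresh kit wins, suspect aged buffers or wash ethanol that was omitted or has evaporated. If half input gives as much DNA, you were overloading. If the lysis buffer is CTAB-based (check the safety data sheet), also try 10 minutes at about 25°C instead of 65°C. That can improve yield and purity from young eudicot leaves with Norgen's Plant/Fungi kit, though it's uncertain for soybean or other CTAB kits. Keep the heat for SDS kits.

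3. Check the milling in that trial. Tissue should stay frozen and become fine powder, so chill the blocks and repeat if flakes remain. Also sort the failures by collector and morning, since older leaves yield less.

4. If neither kit gives a clean microgram, use CTAB with 1% PVP and fresh mercaptoethanol, followed by chloroform, isopropanol precipitation and RNase treatment.

5. In week two, extract the remaining failures with the winning method, using only half of each backup, split while frozen.

Send those as soon as they pass your own checks, leaving week three for stragglers.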